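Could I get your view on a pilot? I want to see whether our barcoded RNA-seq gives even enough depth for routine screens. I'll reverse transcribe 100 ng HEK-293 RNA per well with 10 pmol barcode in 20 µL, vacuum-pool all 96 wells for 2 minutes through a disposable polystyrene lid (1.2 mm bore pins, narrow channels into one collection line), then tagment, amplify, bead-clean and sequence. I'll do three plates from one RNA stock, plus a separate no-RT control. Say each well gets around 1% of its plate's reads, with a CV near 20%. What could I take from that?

An even split is 1/96, or about 1.04%, so that looks like good uniformity, with most wells roughly between 0.6% and 1.5% of reads. Could the first wells to empty let in air and leave the others partly drained? That would need the vacuum to collapse, but narrow channels limit the leak, and two minutes is generous for 20 µL. More decisively, uneven drainage would show up in the read shares, so your 20% CV already includes it, along with pipetting and barcode differences. With three plates agreeing and a clean no-RT control, the depth is even enough for routine screens at this input. Sequencing roughly 1.7 times your per-well target should cover nearly every well.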